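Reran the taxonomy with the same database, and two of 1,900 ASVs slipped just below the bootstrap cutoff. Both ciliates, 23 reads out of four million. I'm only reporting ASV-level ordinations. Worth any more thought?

No, you can carry on. The classifier calculates bootstrap support by randomly subsampling short words from each sequence, so scores shift slightly between runs even with the same database. Two borderline ASVs out of 1,900 crossing the cutoff is normal.

Your ordinations use ASV counts, which don't change when the labels do. Even if a taxonomic filter dropped those two, 23 reads out of four million would not alter your conclusions.

Keep one taxonomy table as the final version, and set a random seed before that step in future if your classifier allows it.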